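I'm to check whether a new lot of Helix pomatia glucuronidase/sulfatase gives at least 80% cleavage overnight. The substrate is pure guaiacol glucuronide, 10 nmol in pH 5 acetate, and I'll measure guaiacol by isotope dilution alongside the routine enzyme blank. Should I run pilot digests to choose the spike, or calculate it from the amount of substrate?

Calculating means predicting a treatment's yield from chemistry on paper. That can fail when the sample holds sources of the analyte that I don't know about. In urine, this enzyme treatment raises even methional and dimethyl trisulfide tenfold or more, despite their lack of obvious conjugation sites. The route is unknown, so urine spikes have to follow measured release.

My tube, though, holds a known amount of a single substrate in buffer. Each molecule can give only one guaiacol, so the substrate can yield at most 10 nmol. The pass mark is 8 nmol, and both figures sit comfortably on an ordinary curve.

I'll calculate. I'll add 10 nmol of labeled guaiacol after incubation, calibrate from 1:5 to 5:1, and accept the lot if the blank-corrected molar ratio is at least 0.8.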